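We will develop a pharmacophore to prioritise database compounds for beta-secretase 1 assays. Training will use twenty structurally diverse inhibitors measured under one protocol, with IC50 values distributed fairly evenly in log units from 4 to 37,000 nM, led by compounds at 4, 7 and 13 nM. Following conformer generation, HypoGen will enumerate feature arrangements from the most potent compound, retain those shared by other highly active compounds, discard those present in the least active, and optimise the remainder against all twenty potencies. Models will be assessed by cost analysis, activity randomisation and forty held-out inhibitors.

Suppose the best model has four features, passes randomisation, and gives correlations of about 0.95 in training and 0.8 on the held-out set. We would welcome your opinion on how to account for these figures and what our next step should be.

One influential compound could in principle dictate both the features and the correlation, particularly as enumeration starts from the most potent inhibitor. Here, however, twenty compounds cover about four log units at roughly 0.2-unit intervals. An extreme compound supplies only about 14% of the total squared variation in potency, so removing it would typically lower a correlation of 0.95 by around 0.01. The 7 and 13 nM inhibitors are also nearly as potent as the leader and help determine which features survive. With customary settings, roughly five compounds count as highly active and three as inactive, so neither selection stage runs short.

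Searching many arrangements against twenty values could also produce a flattering fit. Randomisation argues against chance, and the forty held-out inhibitors provide stronger evidence: a correlation of 0.8 has a rough 95% interval of 0.65–0.89. Explained variance falls from about 90% to 64%, which is ordinary optimism from fitting. Assuming a similar potency spread, typical errors rise from roughly 0.4 to 0.7 log units, or about fivefold for new compounds.

The figures are best explained by a real, moderately predictive relationship between the four features and potency, with 0.8 the more realistic measure of performance. Provided the cost analysis is satisfactory and the held-out set played no part in choosing the model, the next step is to screen the database, rank by fit, and assay a chemically diverse selection of good matches. Predicted IC50 values should serve as approximate rankings, with the assays establishing the hit rate.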